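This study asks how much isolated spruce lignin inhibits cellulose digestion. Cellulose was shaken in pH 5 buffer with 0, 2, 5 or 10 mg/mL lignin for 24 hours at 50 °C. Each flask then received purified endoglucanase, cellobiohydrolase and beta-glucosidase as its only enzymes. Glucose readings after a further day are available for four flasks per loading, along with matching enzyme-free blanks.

The analysis will use all flasks as collected. A warm incubation before enzyme addition is a concern when lignin is the only source of electrons for a lytic polysaccharide monooxygenase, because it can depress oxidized sugar production. In that setting, fresh lignin, cellulose and enzyme should go in together. Reports of the effect are inconsistent, and anyone extending this work to such an enzyme should check delayed against immediate addition.

The three enzymes used here are hydrolases, which need no electron donor. The shared incubation therefore calls for no correction or repeat.

1. Subtract the matching blank from each glucose reading.
2. Calculate conversion as glucose mass multiplied by 0.9 and divided by starting cellulose mass. The factor accounts for water added during hydrolysis.
3. Calculate inhibition as one minus the ratio of mean conversion with lignin to mean conversion without it.
4. Inspect residuals, then compare each loading with the lignin-free control using Dunnett's test.

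The report will give the estimates with 95% confidence intervals and state the incubation conditions.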